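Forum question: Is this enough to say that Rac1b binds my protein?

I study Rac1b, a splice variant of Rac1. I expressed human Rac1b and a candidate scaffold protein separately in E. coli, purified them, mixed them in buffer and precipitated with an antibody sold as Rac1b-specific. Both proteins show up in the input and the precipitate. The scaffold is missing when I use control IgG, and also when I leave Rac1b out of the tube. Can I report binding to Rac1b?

Best answer: Yes, the ordinary reading of your blot is right.

An isoform antibody needs extra scrutiny when the sample also contains a close relative of the bait. Even if it is selective on a Western blot, it may capture the folded relative and bring down that protein's partners. In a mammalian lysate, I would therefore ask you to probe the input, IgG and precipitate for Rac1, then repeat the pulldown from cells lacking only Rac1b.

However, you mixed purified proteins made in E. coli, which has no Rac proteins of its own. Your tube contains no Rac1 for the antibody to capture, so those controls would add nothing. Your IgG lane addresses general stickiness, and the tube without Rac1b shows that the antibody does not collect the scaffold by itself.

Confirm the result with independent preparations as usual, and report that purified Rac1b binds the scaffold in vitro. Whether Rac1 also binds, and whether the complex forms in cells, are separate questions.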